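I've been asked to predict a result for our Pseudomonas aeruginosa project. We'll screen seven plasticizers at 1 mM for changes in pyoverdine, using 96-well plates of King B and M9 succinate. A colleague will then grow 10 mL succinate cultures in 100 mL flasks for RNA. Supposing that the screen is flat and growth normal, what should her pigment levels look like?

All my evidence would come from one kind of container, and hers is another. Repeated observations can't reveal a distortion introduced by something they all pass through. In optical scans of the eye, collagen can alter light's polarization so that the detector misses intact tissue, and the false gap recurs on every slice.

My media are two slices through the same plate. If limited oxygen already keeps control production low there, inhibition could be invisible in both. I'd predict no change, and we might dismiss a real drop in her cultures as a handling error.

So I can't promise unchanged pigment. Some plate-negative plasticizers lower pyoverdine in tenth-filled flasks, by a quarter or much more, although oxygen hasn't been proved responsible and the screen can't tell me which will. I'll test all seven in her flasks at 180 rpm beside matched plates, with three biological replicates and separate solvent controls, and compare treated-to-control ratios of density-corrected pyoverdine before calling any inactive.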